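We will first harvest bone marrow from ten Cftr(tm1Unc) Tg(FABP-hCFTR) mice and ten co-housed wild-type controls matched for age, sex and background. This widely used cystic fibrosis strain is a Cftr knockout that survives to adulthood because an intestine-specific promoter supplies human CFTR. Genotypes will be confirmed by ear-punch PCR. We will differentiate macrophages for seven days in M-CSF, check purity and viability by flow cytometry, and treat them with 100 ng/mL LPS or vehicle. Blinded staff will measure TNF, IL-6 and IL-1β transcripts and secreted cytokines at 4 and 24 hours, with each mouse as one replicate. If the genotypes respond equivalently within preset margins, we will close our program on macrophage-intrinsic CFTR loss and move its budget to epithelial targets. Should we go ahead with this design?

An equivalent result would end the program, so I need to know whether these macrophages could look normal even if CFTR matters. Could noise do it? With ten mice per group, the standard error of the difference is about 0.45 standard deviations, giving a 90% confidence interval of roughly 0.8 on either side. That is wide, but equivalence requires the whole interval to fit within the preset margins. Noisy data would therefore be inconclusive and would not trigger closure.

Could 100 ng/mL LPS flatten a difference? It is a strong dose and might obscure a small shift in sensitivity. However, altered peak output or delayed resolution should still appear across transcripts and protein at 4 and 24 hours. Secreted IL-1β may be low without a second stimulus, but TNF and IL-6 remain informative.

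Do the cells actually lack CFTR, though? They lack functional mouse Cftr, but every one carries the human transgene. Its restriction to intestine depends on a promoter fragment inserted outside its normal chromosomal setting, and such constructs can leak. Ear-punch PCR establishes inheritance and says nothing about expression after a week in M-CSF or exposure to LPS. Would a small leak matter? Macrophages normally make very little CFTR, so an amount trivial by intestinal standards could approach their usual supply. Human CFTR also works in mouse cells, which is why these animals survive. Rescued macrophages could then match wild type just as closely as they would if CFTR were irrelevant. I cannot say that leakage is likely, but it is plausible, and nothing here would reveal it.

I would hold off on the closure rule until this is settled. First, run human-specific CFTR RT-qPCR on resting and LPS-treated macrophages, alongside transgenic intestine, wild-type macrophages and reactions without reverse transcriptase. If the transcript is undetectable, proceed as designed. If it is present, require equivalence in macrophages from a transgene-free knockout, such as a myeloid-specific deletion, before moving the budget.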